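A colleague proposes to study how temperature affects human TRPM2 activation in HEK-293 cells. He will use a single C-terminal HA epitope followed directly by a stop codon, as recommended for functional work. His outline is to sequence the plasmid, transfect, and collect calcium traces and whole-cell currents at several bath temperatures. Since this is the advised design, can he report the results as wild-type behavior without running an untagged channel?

Keep the single-HA design, but validate it against untagged TRPM2. One copy largely restores the peroxide response that 3xHA nearly abolishes, and it gives robust ADP-ribose currents where 3xHA gives small ones. That does not establish fully wild-type behavior, and neither would surface expression, which the impaired version also shows.

Transfect tagged, untagged and mock cells side by side. Compare Fura-2 responses to 10 mM H2O2 and current densities at matched ADP-ribose and pipette calcium, and confirm that the HA band is detectable. Schedule these checks before the temperature series.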